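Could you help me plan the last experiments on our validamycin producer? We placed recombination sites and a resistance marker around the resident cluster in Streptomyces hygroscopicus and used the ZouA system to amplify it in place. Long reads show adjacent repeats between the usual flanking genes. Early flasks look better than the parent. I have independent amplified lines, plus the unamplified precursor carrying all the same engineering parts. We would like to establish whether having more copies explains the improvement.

A direct comparison of your amplified lines with their precursor will answer this.

I would ask for more if the additional cluster had been integrated elsewhere, for example at the ΦC31 site. That alters its surroundings along with its dosage, and a single transplanted cluster can give anything from no benefit to the full two-copy gain. Reports are few and inconsistent, so with that design you should check your own producer by deleting the resident cluster and testing one copy at the new site. Your repeats remain between their usual flanking genes, so the standard plan applies.

1. Choose several independent amplified lines without regard to their early titers. Include the original parent and the unamplified precursor, which controls for the engineering parts.

2. Measure cluster copy number in each seed culture by digital PCR or sequencing depth, using a nearby single-copy region outside the repeat as the reference.

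3. Ferment all strains together in replicate, with matched inocula and randomized flask positions. Use the same production medium without selective antibiotic for all of them.

4. Follow validamycin by HPLC and record biomass over time, so that you can tell greater production from better growth.

5. Measure copy number again at harvest, because repeats can be lost without selection.

6. Compare the full distribution of amplified lines with the precursor, and plot titer against measured copy number. Count independent lines as your replicates, and avoid resting the claim on the best one.

7. If you want supporting detail, follow biosynthetic, regulatory and resistance transcripts through the run.

If the amplified lines keep their repeats and consistently outproduce the precursor, report that increased dosage raised titer. A plateau at high copy number would suggest that something else has become limiting. If the precursor performs just as well, the early improvement cannot be credited to amplification.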